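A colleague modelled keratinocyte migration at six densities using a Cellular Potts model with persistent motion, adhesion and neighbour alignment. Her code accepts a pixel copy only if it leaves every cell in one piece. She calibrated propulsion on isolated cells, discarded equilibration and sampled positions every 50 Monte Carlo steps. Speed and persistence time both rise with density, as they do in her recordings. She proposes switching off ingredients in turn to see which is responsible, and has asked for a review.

Curves like these arise as accepted pixel copies shift each cell's centroid, with neighbours either obstructing or guiding the movement. When only area and perimeter penalties govern shape, propulsion can split cells and let the pieces pass through a crowd, giving a false gain in speed. Such a model needs rerunning with connectivity enforced before anyone interprets it.

Her update rule already forbids splitting, so that explanation is excluded and there is nothing to rerun on that account. The rise belongs to intact cells, and alignment is a plausible cause. Her proposal should go ahead.

She should set alignment to zero and repeat the six densities with the other settings fixed, then restore it and do the same for adhesion. For each variant, she should compare speed, persistence time, clustering and neighbour alignment with the recordings. An ingredient whose removal abolishes the rise is needed for it in this model. The write-up can describe the successful mechanism as sufficient, although ruling out soluble signals in the real keratinocytes would take experiments.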